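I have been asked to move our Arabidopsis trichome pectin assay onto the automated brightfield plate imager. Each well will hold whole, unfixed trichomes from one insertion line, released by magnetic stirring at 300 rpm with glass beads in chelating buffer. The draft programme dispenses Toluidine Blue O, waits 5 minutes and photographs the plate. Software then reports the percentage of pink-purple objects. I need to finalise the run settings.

The wait is what needs changing. Five minutes suits vortexed trichomes, but most stirred ones are still transparent then and take about an hour to colour. They are probably less injured and so less permeable, though that explanation is unproven. A camera will undercount them just as I would, and wells imaged later could look richer in pectin simply through longer exposure to dye.

I will mix rinsed suspension 1:1 with 0.02% aqueous dye, seal the plate and allow 60 minutes in the dark at room temperature. Stirring speed and duration must match across lines.

An hour is only a starting point, so I will first image the wild type and a few contrasting lines at 5, 30, 60 and 120 minutes, with a vortexed well to check the dye. I will programme one time at which all have levelled off.

I must also check that the software detects transparent trichomes, because they belong in the denominator. Dropping them could make the screen a measure of damage. Any persistently pale well gets longer staining before I call it a hit.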